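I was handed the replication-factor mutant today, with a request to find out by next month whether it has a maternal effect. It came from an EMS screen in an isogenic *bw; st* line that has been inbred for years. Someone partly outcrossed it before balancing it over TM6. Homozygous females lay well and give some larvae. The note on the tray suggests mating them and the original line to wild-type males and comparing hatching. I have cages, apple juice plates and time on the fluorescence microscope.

Those years of inbreeding catch my eye. The original line could lose something like half its eggs unaided, and my outcrossed mutant may no longer share that weakness. Equal hatching would prove little, and I couldn't subtract the parental losses as a correction. TM6 sisters alone won't do either, since they cover recessive background faults. I need both controls, especially as the evidence for poor parental hatching is slim.

I'll count 300 to 400 eggs per genotype after 48 hours at 25°C. If the controls split, I need to see when embryos stop. That means DAPI on at least 150 eggs per cross, fixed around 50 and 90 minutes after laying. Through cycle 8, cycle ≈ 1 + log2(nuclei), and afterward I'll judge from peripheral nuclei.

I'll run an ordinal logistic regression on genotype and collection time twice, first with everything and then dropping the parent's stalling stage, probably cycle 1, from all groups. I'll report both, with the fractions dropped. I'll believe an effect if the controls come together and the mutant stays apart. If it stalls where the parent does, I'll need further outcrossing or a rescue transgene.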